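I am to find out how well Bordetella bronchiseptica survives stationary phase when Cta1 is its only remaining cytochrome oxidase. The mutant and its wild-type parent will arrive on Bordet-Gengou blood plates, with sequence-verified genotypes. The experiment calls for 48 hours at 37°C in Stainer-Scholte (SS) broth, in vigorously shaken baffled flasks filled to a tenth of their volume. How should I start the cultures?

Anyone handed an oxidase mutant would worry about aeration, but shallow broth in well-shaken baffled flasks takes care of that.

What remains open is the handover from the medium the cells arrive on to the one I test them in. A previous diet can shape a cell's abilities well after the food has changed. I'm reminded of yeast, whose ADH2 promoter is strong during growth on ethanol but weak when ethanol use follows glucose exhaustion, possibly for lack of protein synthesis.

My earlier diet is undefined blood agar, and my later one is a defined liquid. If the mutant stalls between them, I'll lose the survival curve and may report a growth defect that it doesn't have.

And this strain is known to stall on exactly that transfer, while colonies from SS agar grow in the broth at close to the parental rate. The evidence is only qualitative, and I have no mechanism to offer. I'll pour SS plates with about 1.5% agar and the same supplement as the broth, restreak both strains once, and look daily, expecting perhaps two or three days. Then I'll grow three independent starters per strain from single colonies, dilute to an OD600 of 0.1, and follow viable counts alongside turbidity.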